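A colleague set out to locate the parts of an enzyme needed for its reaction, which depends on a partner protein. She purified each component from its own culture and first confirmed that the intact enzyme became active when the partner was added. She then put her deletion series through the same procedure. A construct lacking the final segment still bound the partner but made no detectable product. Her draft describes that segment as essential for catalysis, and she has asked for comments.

Calling the segment essential now could mistake failed assembly for failed catalysis. The partner may act as a chaperone that the truncation needs during synthesis, even though intact enzyme recovers afterward. Neither binding nor her full-length control excludes this.

She should co-express each deletion, and full length, with the partner, gel filter the complexes, and compare them with the mixtures at equal enzyme and saturating partner. Activity after co-expression would overturn her claim, while an unaggregated complex that stays inactive would support it. Such rescue is sparsely documented, so her own comparison must decide.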